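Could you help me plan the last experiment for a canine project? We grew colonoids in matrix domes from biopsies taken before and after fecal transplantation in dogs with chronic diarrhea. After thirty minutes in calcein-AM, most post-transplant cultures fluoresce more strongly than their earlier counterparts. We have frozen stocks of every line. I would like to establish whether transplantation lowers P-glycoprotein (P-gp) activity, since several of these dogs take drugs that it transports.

Spend that experiment on directional transport, because your images leave open whether activity fell or rose. Calcein fluorescence has to be generated by esterases, and microbial colonization can induce intestinal carboxylesterases strongly while increasing P-gp as well. Faster dye trapping can then outweigh better export. Dome-grown colonoids also usually have their apical surface inward, so what they expel remains in the picture.

Evidence for the esterase explanation is limited, and it may not hold in dogs. I would proceed this way.

1. Thaw the paired lines and measure esterase and P-gp expression at matched passage, since biopsy differences can fade. Compare initial calcein-AM hydrolysis rates in lysates per unit protein. A difference warns of confounding, but dividing your images by it will not remove the problem.
2. Stain for P-gp and an apical marker such as ezrin. Seed monolayers on permeable inserts, and confirm their orientation and barrier integrity for both visits.
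3. Add rhodamine 123, which is already fluorescent, to the apical side of some inserts and the basolateral side of others. Sample the opposite chamber over time, with and without tariquidar. Cyclosporine A is a less selective choice. This step matters most, because it removes enzymatic activation from the readout.
4. Calculate permeability as (dQ/dt)/(A × C0), using the linear transport rate, membrane area and initial donor concentration. Divide the basolateral-to-apical value by the apical-to-basolateral value. Tariquidar should move this efflux ratio toward one.
5. Compare inhibitor-sensitive efflux before and after transplantation within each dog, without pooling lines. Investigate any disagreement with apical P-gp staining before drawing conclusions.

Until then, write that post-transplant colonoids were brighter and that the assay cannot distinguish hydrolysis from efflux. Even saying that it suggests lower P-gp activity would go beyond your data.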